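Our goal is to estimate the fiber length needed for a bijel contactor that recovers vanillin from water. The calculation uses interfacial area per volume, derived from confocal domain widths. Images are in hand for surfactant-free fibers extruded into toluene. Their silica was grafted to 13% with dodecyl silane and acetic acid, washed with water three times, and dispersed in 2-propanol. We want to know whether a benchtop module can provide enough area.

Before sizing the module, we will remake the fibers from silica brought to pH 8 in water with 0.1 M NaOH, ahead of the 2-propanol step. Washing alone leaves weakly ionized particles at roughly pH 3. Better ionized ones should give domains some ten times smaller, and correspondingly more area, so the existing images could badly overstate the length required. Contact angles would scarcely reveal this, and adsorption barrier reasoning predicts the reverse. Since the supporting evidence is narrow, only widths measured across the remade fibers will enter the calculation.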